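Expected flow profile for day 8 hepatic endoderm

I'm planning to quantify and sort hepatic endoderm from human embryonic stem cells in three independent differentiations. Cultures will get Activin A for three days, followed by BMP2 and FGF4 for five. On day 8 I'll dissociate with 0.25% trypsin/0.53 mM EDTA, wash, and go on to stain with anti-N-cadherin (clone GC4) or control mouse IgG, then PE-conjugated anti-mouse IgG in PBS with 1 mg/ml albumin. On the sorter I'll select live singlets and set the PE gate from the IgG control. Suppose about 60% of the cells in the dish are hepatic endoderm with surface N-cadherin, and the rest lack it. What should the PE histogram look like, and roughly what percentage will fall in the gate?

I'll start with what trypsinising before staining takes for granted. Surface immunostaining for flow grew up around blood cells, which need no dissociation, and it transfers to adherent cultures only if the epitope survives detachment. Does N-cadherin have that property?

Its extracellular repeats are held rigid and protease-resistant by calcium bound between them. EDTA removes that calcium, and trypsin then readily digests the ectodomain. This is part of why the mixture separates epithelial cells so well: cadherins largely survive trypsin with calcium, but are destroyed by trypsin without it. GC4 recognises the extracellular region, so its target is exactly what gets removed.

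Could enough survive to separate the populations? I'd need most expressing cells to keep enough intact protein to stand clear of the IgG control. With 0.25% trypsin applied long enough to turn a day 8 culture into single cells, I expect extensive loss. Washing won't reverse cleavage, and replacement takes hours in warm medium, so little will return during staining. The secondary antibody can't amplify an absent epitope, and the IgG control and viability will look normal. All three differentiations could therefore appear to have failed.

So I expect a single PE peak almost overlying the IgG control, perhaps with a slight right shoulder, and roughly 0–5% in the gate instead of a distinct 60% population. Most hepatic endoderm would be sorted as negative. I'd switch to EDTA-free trypsin with about 2 mM calcium chloride, stop it with trypsin inhibitor, and keep calcium in the staining buffer, using cold handling, gentle trituration and a strainer to limit clumps. Comparing both dissociations on sister wells, alongside an undissociated well stained in place, would confirm the loss. With the epitope preserved, I'd expect a negative peak and a positive population approaching 60%, provided both cell types are recovered equally as singlets.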